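Can a treatment that works look useless? In mice with deficient uterine glands and a weak progesterone response, the implantation signal LIF can fail on the customary day yet succeed a day later, once the uterus is ready. A timetable taken from normal animals makes lateness look like inability.

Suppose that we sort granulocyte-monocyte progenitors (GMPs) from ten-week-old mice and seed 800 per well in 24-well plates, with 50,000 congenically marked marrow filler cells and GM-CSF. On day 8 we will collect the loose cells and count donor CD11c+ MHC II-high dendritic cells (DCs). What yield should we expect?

Here too, one population is tested on another's timetable, and anything still on its way will count as absent. The familiar harvest suits monocyte-dendritic cell progenitors (MDPs), whose DCs peak by about day 7. GMPs correspond to the unready uterus, so expect few DCs and a misleading impression of poor potential.

The analogy cannot supply the length of the wait, which is far more than a day. GMP-derived DCs peak after the second week, probably because they pass through several intermediate stages. Plan a 21-day culture, replacing half the medium with fresh GM-CSF medium every three to four days. Harvest at days 16–21 by gentle pipetting, and expect mostly CD32b-positive DCs.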